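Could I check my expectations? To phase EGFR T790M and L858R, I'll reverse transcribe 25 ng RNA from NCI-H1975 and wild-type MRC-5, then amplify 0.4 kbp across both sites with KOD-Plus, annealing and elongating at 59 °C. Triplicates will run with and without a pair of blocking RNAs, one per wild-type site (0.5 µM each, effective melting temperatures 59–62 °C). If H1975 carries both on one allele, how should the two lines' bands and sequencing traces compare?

Without blockers, both lines should give the 0.4 kbp band. With blockers, H1975 should keep it, while MRC-5 should lose it or show only a faint trace. Unblocked MRC-5 should read as wild-type, and unblocked H1975 should show mixed peaks at c.2369 (C/T, T790M) and c.2573 (T/G, L858R). Blocked H1975 should resolve to essentially just T and G at those positions.

The reason is that a template has to escape both blockers to amplify efficiently. A cDNA carrying both mutations mismatches both RNAs, so it gets through, whereas the other H1975 allele and all the MRC-5 EGFR cDNA are blocked. If the mutations were on separate alleles, each would still have one wild-type site, and H1975 would lose its band too.

I did wonder about melting temperatures so close to your 59 °C step, but that is the useful range for this method, since matched RNAs can still bind while a single mismatch favours release. MRC-5 also shows you directly how well wild-type template is suppressed. The unblocked H1975 peaks need not be equal in height, because allele copy number and expression can differ.

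So a persistent H1975 band with both mutant bases, beside suppressed MRC-5 across the triplicates, is the pattern that supports the two mutations being in cis.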